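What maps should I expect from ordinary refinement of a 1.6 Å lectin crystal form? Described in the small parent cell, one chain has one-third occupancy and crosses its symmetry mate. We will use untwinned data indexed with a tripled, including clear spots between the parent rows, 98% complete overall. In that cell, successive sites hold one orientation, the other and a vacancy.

Your parent-cell description resembles a troublesome kind of disorder. When orientations vary without long-range order, diffraction records their average, and two faint molecules appear on top of each other. Builders then need an artificial supercell, with calculated terms standing in for unmeasured reflections, to tell them apart.

That difficulty requires the distinguishing reflections to be missing. Yours are the spots between the parent rows, so the longer repeat is real and your measurements already separate the orientations.

Expect distinct density for each molecule. Build at normal contours, refine in REFMAC5 with your usual free-R set, and deposit in the tripled cell that you measured.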